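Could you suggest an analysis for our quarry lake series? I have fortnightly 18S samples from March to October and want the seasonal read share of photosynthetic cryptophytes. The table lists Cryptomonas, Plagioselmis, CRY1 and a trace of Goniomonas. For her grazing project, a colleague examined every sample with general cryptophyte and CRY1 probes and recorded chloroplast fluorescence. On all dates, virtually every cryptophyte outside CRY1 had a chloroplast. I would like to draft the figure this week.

Go ahead with a taxonomic filter. Exclude CRY1 and Goniomonas, sum the remaining cryptophyte reads, divide by total eukaryotic reads, and plot by date as relative 18S abundance.

This filter misleads when abundant cells without chloroplasts hide under the names of photosynthetic genera, in which case the curve has to come from plastid-scored counts. Your colleague has already scored these same samples across the whole season, and the colorless cells belong almost entirely to a lineage you are removing. Cite her observations in your methods and draw the figure.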